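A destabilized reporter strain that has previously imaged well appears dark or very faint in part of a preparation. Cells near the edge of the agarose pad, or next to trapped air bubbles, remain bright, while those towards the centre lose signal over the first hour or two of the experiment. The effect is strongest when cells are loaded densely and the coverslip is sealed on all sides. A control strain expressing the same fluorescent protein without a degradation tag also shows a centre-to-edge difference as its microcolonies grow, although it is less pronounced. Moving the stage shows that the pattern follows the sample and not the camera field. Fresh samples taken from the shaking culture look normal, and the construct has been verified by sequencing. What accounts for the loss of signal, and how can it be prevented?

The pattern points to oxygen depletion under the coverslip. GFP-type proteins need oxygen to form their chromophores, and densely loaded cells consume it faster than it diffuses in, except near edges and bubbles. The tagged reporter fades quickly because its mature protein is degraded and replaced by dark protein. The untagged control keeps its mature protein, which is only diluted by growth, so its gradient is milder.

To confirm this, lift the coverslip or otherwise admit air to a dimmed pad. Fluorescence should recover over minutes to tens of minutes. Recovery of the untagged control with translation blocked, for example by chloramphenicol, shows that immature protein had accumulated.

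For the next run, load about tenfold fewer cells, aiming for a few per field. Use small pads, around 5 mm across, or narrow strips with air channels beside them in the frame, and image at a consistent distance from the edge. Rather than sealing the pad tightly, leave an air reservoir or use a humidified dish, so that it breathes without drying. Include the untagged control and stop analysing before microcolonies become crowded or multilayered.

If you need dense or long cultures, switch to a gas-permeable dish or a perfused PDMS device. For deliberately low-oxygen work, consider FAST with its fluorogen. Treat existing data from pad centres cautiously, since hypoxia also alters growth and gene expression.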